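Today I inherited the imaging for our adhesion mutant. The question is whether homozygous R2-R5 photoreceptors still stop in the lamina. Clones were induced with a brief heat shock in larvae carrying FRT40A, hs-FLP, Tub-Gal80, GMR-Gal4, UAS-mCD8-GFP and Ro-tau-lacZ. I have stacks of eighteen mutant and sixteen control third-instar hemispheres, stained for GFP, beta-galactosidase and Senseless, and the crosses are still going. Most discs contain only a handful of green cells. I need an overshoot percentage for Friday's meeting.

A quick tally of green fibers beyond the lamina would give me one false projection per hemisphere. Bolwig's nerve, the larval optic nerve, should be GFP-positive in these animals even though they carry Tub-Gal80. If a disc had four clonal R2-R5 axons that all stopped correctly, including the nerve would turn zero overshoot into one in five. Even without clones, I should expect one bundle through the stalk and into the brain.

First, I will dissect larvae of the full genotype that have had no heat shock. They should show the bundle, with no green retinal growth cones in the lamina or medulla. Siblings lacking GFP would only show me autofluorescence. Support for this pattern is thin and its cause is untested, so I want to see it in our flies.

Second, I will mark the nerve in every stack and leave it out of all counts. It starts near the mouth hooks, passes across the eye-antennal disc and down the stalk, and finishes in the larval optic neuropil. None of its cell bodies lie in the disc. If I cannot find it, I will look for a torn preparation, a stack that stops too shallow, or an absent driver or reporter.

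Third, I will accept only axons that I can follow back to a green cell body in the disc. Our sparse clones help, provided each stack includes the whole disc, stalk and lobe.

Fourth, I will identify R8 by nuclear Senseless and R2-R5 by Ro-tau-lacZ. The nerve expresses that lacZ reporter too, so a deep bundle in both channels does not prove mistargeting.

Fifth, I will divide overshooting clonal R2-R5 axons by all traced clonal R2-R5 axons, treating both genotypes alike. Controls may exceed zero, because a few normal R2-R5 axons near the nerve reach the medulla.

Finally, any disc without green cells must contribute no axons. I will suspect missing Gal80 if the entire photoreceptor field glows, but the nerve alone is no reason to discard a sample.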